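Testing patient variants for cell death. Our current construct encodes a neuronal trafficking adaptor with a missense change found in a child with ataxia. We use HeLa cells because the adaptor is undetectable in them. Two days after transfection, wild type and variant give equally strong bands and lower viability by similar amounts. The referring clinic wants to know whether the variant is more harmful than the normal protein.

1. Blot the host for paralogs. One doing the same job may make added wild type toxic, hiding the variant's effect.
2. If one is abundant, give paralog or control siRNA, then vector, wild type or variant a day later. All six conditions are needed to see whether depletion separates the constructs.
3. Confirm depletion and matched expression, since dose affects death.
4. Divide viability by that of the same siRNA's vector wells, which should remain healthy, to account for knockdown itself.
5. Look for wild type recovering while the variant still kills. This supports toxic gain of function, because an inactive variant would resemble vector.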